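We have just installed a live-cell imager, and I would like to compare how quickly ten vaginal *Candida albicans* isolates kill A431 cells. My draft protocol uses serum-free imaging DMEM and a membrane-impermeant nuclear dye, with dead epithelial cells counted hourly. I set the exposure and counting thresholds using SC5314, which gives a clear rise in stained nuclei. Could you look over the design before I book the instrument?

Swap the imaging DMEM for serum-free, phenol red-free RPMI-1640. Your dye reports membrane injury, which depends on hyphae and their candidalysin. Most vaginal isolates filament poorly in DMEM, so you risk flat curves however good the camera is. SC5314 is exceptional in this respect and would never reveal the problem during setup.

Bring the cells to confluence in RPMI with 10% serum, then leave them overnight without serum. Prepare both the dye and the yeasts in the new infection medium. Inoculate at one yeast per 100 epithelial cells and record for 24 hours at 37°C with 5% CO₂. Keep serum out, since it promotes hyphal clumps.

From endpoint counts on each plate, compute 100 × (isolate − uninfected)/(SC5314 − uninfected). Expect most isolates to fall well below the reference.

These conditions come from lactate dehydrogenase release assays, so verify them for imaging with three or four isolates. You should see hyphae in brightfield, little staining in uninfected wells, and isolate counts that exceed background on separate days.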